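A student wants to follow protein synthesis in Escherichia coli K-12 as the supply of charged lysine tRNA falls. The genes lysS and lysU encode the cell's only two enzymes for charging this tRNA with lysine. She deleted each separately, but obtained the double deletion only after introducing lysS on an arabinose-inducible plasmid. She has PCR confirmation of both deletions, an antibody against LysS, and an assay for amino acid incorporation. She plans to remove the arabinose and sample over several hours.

A strain's construction history can be misleading when it is the only evidence that two genes are jointly essential. Biased recombination or slightly slower growth can keep a viable mutant from being recovered. In such cases, one tries to cure the plasmid, sequences the strain before and after, tests any extra mutations, and studies the verified null.

Here, however, the two enzymes are the only source of charged lysine tRNA. Translation requires it, and the medium cannot supply it. There is no viable null to uncover, so the student should carry out the depletion as planned.

1. Freeze a stock and start independent cultures with arabinose and the plasmid's antibiotic. Maintaining expression until the experiment limits selection for variants that escape regulation.
2. Grow the wild type carrying empty vector in the same medium, to help account for the antibiotic and the burden of the plasmid.
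3. Collect the cells in early exponential phase and wash them twice in warm medium lacking arabinose.
4. Divide each culture, returning arabinose to one half. The induced mutant shows how the strain behaves with enzyme available, while the two wild-type halves reveal effects of the sugar itself.
5. Sample immediately and at regular intervals, measuring optical density and amino acid incorporation together. Expect a delay, because existing enzyme must be diluted by growth or degraded.
6. Measure LysS in each sample by immunoblotting. Load equal amounts of total protein and include a dilution series of the starting sample to establish the detection limit.
7. Plot incorporation per unit of cell mass against both time and remaining LysS. Give most weight to the earliest changes, since prolonged arrest has many secondary effects.

The report should describe the cells as lacking LysU and depleted of LysS. Inducible promoters leak, so even an undetectable band does not establish that the enzyme is absent.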